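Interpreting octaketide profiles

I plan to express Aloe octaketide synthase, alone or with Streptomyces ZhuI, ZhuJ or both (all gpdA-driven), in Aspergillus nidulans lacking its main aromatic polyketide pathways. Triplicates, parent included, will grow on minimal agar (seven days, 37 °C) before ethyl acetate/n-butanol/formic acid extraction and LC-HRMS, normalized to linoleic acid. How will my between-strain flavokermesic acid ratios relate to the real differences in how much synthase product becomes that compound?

Your ratios depend on whether anything treats flavokermesic acid, or its normalizer, differently between strains. ZhuI and ZhuJ could conceivably disturb host metabolism, but they act on reactive poly-β-keto chains, and you have removed the main native sources of those. Linoleic acid can vary with growth and development, yet it would have to halve per unit biomass to fake a doubling. That is unlikely among similar-looking colonies expressing one or two small extra proteins.

The workup could also alter recovery. Agar, cell walls and the medium's metal ions can retain hydroxyanthraquinones, but formic acid protonates the compound and weakens metal binding, while butanol helps dissolve it. Acid can dehydrate shunt products such as SEK4 and SEK4b, but it cannot refold them into flavokermesic acid, and esterification of the hindered carboxyl group should be slight in a mild extraction. Proportional losses cancel, so only saturation of the extraction or detector would seriously compress the ratios. A second extraction and a dilution series would reveal that.

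Finally, you measure an accumulated pool. The anthrone precursor has had days to oxidize in air, so extraction should create little extra product. The host may hydroxylate some flavokermesic acid to kermesic acid, but this changes the ratios only if the converted fraction differs between strains, which you can assess in the same runs.

Your ratios should therefore approximate the real fold differences in flavokermesic acid formed per unit biomass, probably with the most in the strain carrying both cyclases. They will not give its percentage of total synthase output, which requires calibrated measurements of the shunt products too.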